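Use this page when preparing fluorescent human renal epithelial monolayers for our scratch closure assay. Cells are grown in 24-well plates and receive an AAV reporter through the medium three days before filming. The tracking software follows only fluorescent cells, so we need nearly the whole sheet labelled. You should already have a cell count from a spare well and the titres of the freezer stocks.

1. Choose AAV6 first. It can label nearly all these cells, while the familiar AAV2 and AAV9 tend to miss most.
2. Include AAV2 carrying the identical cassette, because the supporting evidence is limited and needs confirming in our cells.
3. Give each 100,000 vector genomes per cell for a fair comparison. Volume in mL is cells × 100,000 ÷ titre per mL.
4. Run flow cytometry at 72 hours, gating on untreated cells to exclude autofluorescence.
5. Settle the serotype before extending incubation, since waiting is unlikely to rescue a poorly matched capsid.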